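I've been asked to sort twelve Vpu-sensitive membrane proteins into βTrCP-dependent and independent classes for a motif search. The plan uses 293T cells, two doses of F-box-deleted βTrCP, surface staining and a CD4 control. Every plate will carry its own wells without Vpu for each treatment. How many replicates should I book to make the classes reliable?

Staining drift between plates would normally bother me, but each plate has its own baselines. What gives me pause is that one whole class is defined by a reagent having no effect. If a reagent interferes with only some of an enzyme's work, its misses are systematic, and replication just makes them look convincing. My independent class could fill with dependent proteins and spoil the motif search.

This construct can indeed rescue one substrate and fail on another dependent one at any dose tried. Neither the reason nor the frequency is known, so I can't correct for it, and CD4 won't warn me.

I'll put the effort into cell lines before choosing a replicate number. I need parental cells, a knockout of both paralogs with all alleles sequenced, and each single add-back. Vpu mainly uses βTrCP2 against CD4 and tetherin, so I can't assume βTrCP1 will substitute. I'll call a protein dependent when its ratio of signal without Vpu to signal with Vpu drops toward one and recovers on restoration. The ligase-binding serine mutant goes into all four lines as supporting evidence only, since it can lose AP-1/AP-2 binding too. Then I'll set replication from the scatter of pilot ratios in those lines.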